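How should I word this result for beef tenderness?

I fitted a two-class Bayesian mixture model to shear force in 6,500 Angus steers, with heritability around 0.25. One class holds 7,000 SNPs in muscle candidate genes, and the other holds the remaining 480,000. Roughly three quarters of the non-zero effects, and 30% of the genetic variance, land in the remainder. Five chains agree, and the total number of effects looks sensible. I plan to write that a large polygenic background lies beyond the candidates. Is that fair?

Hold that sentence until you have run the model on traits whose causes you know. BayesRC-type models can credit weak candidate-gene effects to correlated SNPs in the larger class. Sometimes this hardly matters, but at its worst it can put most fitted effects, and up to about a third of the variance, in a class containing nothing causal. Your chains could all agree on that wrong split, and the total could still look right.

Generate artificial shear force records from your 6,500 steers' genotypes at heritability 0.25. Make replicate sets with, say, 0%, 10%, 25% and 50% of causal variants beyond the candidates. Analyse each exactly as before, recording variance shares and counts in each class and mixture component.

Your paper should list all the settings that resemble your result. Should 0% be among them, write that the split cannot distinguish a polygenic background from leakage. That would not prove the candidates explain everything. Should 0% fall well short of your outside counts and variance while higher settings match, your sentence has support.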